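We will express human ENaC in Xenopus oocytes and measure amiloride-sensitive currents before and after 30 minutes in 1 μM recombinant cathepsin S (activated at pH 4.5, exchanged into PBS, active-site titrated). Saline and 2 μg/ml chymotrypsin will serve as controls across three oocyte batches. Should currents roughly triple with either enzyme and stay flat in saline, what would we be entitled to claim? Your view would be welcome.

The obvious reading is that cathepsin S activates ENaC. Amiloride sensitivity identifies the current, flat saline controls exclude spontaneous run-up, and chymotrypsin shows that the oocytes carry channels available for proteolytic activation. Cathepsin S is also unusual among lysosomal cathepsins in remaining active at neutral pH, so it can work in this bath.

The attribution would fail if a serine protease in the stock were responsible, since ENaC responds readily to these and active-site titration would not reveal one. How much would be needed? Cathepsin S at 1 μM is roughly 25 μg/ml, so a contaminant at 0.1% would supply about 25 ng/ml, nearly a hundredth of your chymotrypsin dose. To match that control, it would have to be very potent or considerably more abundant, and would have to remain active through purification and acid treatment. The most likely source would be a protease added to process the zymogen, but your enzyme is activated by low pH. Contamination is therefore a remote explanation for a full-sized response, while the titration confirms that active cathepsin S is abundant. Pretreating an aliquot with E-64 would provide simple formal confirmation.

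The straightforward reading holds. You could claim that extracellular cathepsin S at 1 μM increases human ENaC current about threefold within 30 minutes in oocytes, comparably to chymotrypsin and consistent with proteolytic activation.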